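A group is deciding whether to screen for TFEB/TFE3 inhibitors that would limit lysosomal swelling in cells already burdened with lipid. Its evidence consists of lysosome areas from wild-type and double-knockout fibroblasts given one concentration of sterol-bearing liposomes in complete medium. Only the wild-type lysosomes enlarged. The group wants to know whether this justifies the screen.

The decision requires an effect after uptake. Suppose dose D produces load L = uD, and load produces swelling R = sL. At equal doses,

R(knockout)/R(wild type) = [u(knockout)/u(wild type)] × [s(knockout)/s(wild type)].

The screen depends on reduced sensitivity s, but reduced uptake u gives identical data. That alternative is plausible because fed double knockouts can accumulate less dextran and no detectable extra liposomal cholesterol. Reports conflict, so verify this locally.

To isolate s, equalize L. First measure washed cells across doses and times, including early ones, taking L as treated minus vehicle cholesterol, each per milligram of protein. Then set

D(knockout) = D(wild type) × u(wild type)/u(knockout).

Because uptake can saturate, confirm several matched loads experimentally, keeping duration fixed and checking vehicle toxicity. Within their overlap, fit response = genotype + load + genotype × load.

A lower knockout curve, together with factor activation in wild type, supports screening. A common curve suggests that inhibitors would merely restrict entry. Without overlap, the question stays open, so load cells first and then deplete the factors acutely.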